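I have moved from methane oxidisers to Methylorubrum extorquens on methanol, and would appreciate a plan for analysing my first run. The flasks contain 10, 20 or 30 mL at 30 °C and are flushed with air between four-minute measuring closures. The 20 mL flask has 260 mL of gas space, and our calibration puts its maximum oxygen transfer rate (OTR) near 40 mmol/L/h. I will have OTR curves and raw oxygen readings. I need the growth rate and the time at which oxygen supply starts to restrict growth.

You can use the standard reading, in which an exponential rise ends at a sharp corner that marks oxygen limitation. That reading becomes unreliable with feeds containing only a few percent oxygen, such as non-explosive methane mixtures. Those curves round off over hours, probably in part because headspace oxygen drops appreciably during closures and as respiration builds. Your flasks are flushed with air, so the same uptake removes a much smaller share of the oxygen present.

1. Sketch the expected curves. For the 20 mL fill, draw an exponential that meets a flat ceiling near 40 mmol/L/h, provided there is enough methanol for demand to get that high.

2. Confirm the size of the oxygen reserve. The fraction used per closure is OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Insert 0.040 mol/L/h, 0.020 L, 4/60 h, 24.9 L·atm/mol, 0.21 atm and 0.260 L. Even at the ceiling, this comes to only about 2% of the oxygen present. A glance at the raw readings will show whether flushing restores it between closures.

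3. Fit the growth rate. Plot ln(OTR) against time from the end of the lag to just before the corner, check that the points lie on a line, and take its slope.

4. Read the onset of limitation at the corner. Its precision is roughly one measuring cycle, and you have no reason to move it hours earlier.

5. Compare the fills. Larger volumes should reach lower plateaus sooner, while the early slopes should agree. This confirms that transfer sets the ceiling. If a flask peaks below its capacity and drops at once, it may have exhausted its methanol first, so do not label that peak as oxygen limitation.

Report the slope, corner time and plateau height for each flask that reaches its ceiling.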